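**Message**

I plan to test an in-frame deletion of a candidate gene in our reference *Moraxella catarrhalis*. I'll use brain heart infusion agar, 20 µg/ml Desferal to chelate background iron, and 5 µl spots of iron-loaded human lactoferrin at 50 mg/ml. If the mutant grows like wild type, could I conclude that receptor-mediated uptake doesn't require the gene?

**Reply**

Disruption of downstream genes is the usual concern, but your in-frame deletion addresses it.

Reading a knockout through its final output can mislead when another pathway takes over. For instance, cargo still leaves the Golgi without the sorting factor AP-1, using apparently unsorted tubules. That requires a bypass able to sustain the output. Transferrin allows one on these plates, probably by releasing iron, so even cells lacking its receptor grow.

You are using lactoferrin, which grips iron more tightly. Under your conditions, growth on it already requires its receptor, LbpA. So yes, normal growth would show that the gene is dispensable for that uptake. Go ahead at 20 µg/ml, and state the conclusion for lactoferrin under these conditions.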